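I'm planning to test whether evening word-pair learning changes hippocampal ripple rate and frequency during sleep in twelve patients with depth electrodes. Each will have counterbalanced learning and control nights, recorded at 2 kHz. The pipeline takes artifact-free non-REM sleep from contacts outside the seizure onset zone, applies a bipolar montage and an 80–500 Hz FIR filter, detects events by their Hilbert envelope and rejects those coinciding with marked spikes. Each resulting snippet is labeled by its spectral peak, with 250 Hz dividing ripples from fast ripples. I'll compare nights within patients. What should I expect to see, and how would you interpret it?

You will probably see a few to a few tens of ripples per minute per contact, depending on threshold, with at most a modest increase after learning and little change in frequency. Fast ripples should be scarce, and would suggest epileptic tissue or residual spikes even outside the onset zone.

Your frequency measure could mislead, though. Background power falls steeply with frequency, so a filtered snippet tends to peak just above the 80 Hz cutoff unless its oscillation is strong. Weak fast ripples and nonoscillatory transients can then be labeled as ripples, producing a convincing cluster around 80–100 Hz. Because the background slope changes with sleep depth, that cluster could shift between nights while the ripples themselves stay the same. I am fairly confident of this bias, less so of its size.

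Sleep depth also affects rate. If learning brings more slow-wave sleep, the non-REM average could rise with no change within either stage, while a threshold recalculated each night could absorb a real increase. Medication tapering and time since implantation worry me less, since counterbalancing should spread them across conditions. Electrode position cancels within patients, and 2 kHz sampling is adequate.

Before interpreting either measure, I would ask whether detection in a band proves that the oscillation belongs to it. It does not, because the shorter a burst is, the wider its spectrum. Strong gamma centered below 80 Hz can thus cross your threshold, escape spike rejection and be called a ripple simply for falling under 250 Hz. That risks inflating ripple rate and dragging down mean frequency, perhaps unequally between nights. Removing the background slope alone would leave those events in the count.

Detect on matched amounts of N2 and N3 with one threshold per contact, then return to the unfiltered bipolar signal for each event's background-corrected peak. Search from roughly 50 Hz upward, taking care over mains interference, and give everything below 80 Hz its own gamma category. Report that category's share for each night, since its size is unknown. A consistent within-patient increase in the remaining 80–250 Hz events would support ripple recruitment by learning, while a null in twelve patients would leave a small effect open.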